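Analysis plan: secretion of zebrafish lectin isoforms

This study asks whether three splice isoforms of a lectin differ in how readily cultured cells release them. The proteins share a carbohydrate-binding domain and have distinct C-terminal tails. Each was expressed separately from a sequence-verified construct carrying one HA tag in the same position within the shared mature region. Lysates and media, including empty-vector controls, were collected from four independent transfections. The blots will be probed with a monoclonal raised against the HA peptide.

All three isoforms will be treated as detectable. Isoform coverage needs investigation when an antibody was raised against part of the native protein, since the immunogen may reach into a spliced tail regardless of the domain on its label. Each translated isoform must then be compared with the whole immunogen. Here the immunogen is the HA peptide, which every construct carries in full, so standard densitometry will proceed without epitope mapping.

Known proportions of each lysate and its matching medium will be run on the same gel and imaged within the linear range. Bands also present in empty-vector lanes will be excluded. Each background-subtracted signal will be divided by the proportion of that sample loaded, giving totals M for medium and L for lysate. The released fraction will be calculated as M / (M + L).

Faint medium samples will be concentrated and rerun, with the loaded proportion adjusted accordingly. A cytosolic marker will be checked in the medium to detect cell breakage. We will report individual values and isoform means, and compare isoforms by analysis of variance with transfection day as a block.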